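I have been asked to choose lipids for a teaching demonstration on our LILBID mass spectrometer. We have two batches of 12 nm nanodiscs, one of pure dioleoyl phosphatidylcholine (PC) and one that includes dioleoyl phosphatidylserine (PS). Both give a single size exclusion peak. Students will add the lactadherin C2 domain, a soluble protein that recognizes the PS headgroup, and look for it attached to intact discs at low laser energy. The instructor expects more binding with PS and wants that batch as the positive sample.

Is it safe to predict from the headgroup? That reasoning fails when counting lipids left on scaffold monomers after the laser disrupts the discs. There, dioleoyl PS and PC stay in nearly equal numbers, possibly because the scaffold mainly touches tails.

Our readout, though, is a PS-recognizing protein docking on intact discs. It binds exposed headgroups in solution, so lipid retention on a stripped scaffold does not enter into it. The instructor's expectation is sound. I will use the PS batch as the positive sample and PC as the control, at matched concentrations and laser energy.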